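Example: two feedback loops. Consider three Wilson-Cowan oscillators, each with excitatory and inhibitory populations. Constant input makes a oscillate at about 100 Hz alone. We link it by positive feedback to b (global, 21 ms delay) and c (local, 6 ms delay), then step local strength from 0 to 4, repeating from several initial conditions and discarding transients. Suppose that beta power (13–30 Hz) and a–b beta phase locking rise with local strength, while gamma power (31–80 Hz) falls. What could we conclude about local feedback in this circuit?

Band power and phase locking are standard tools for brain recordings, where the conventional bands contain the rhythms of interest and the filtered signal has a meaningful phase. A simulated nonlinear oscillator need not share those properties, so both deserve a look.

The isolated 100 Hz rhythm lies above the stated gamma band. Falling 31–80 Hz power therefore does not measure suppression of that rhythm, and could partly reflect a peak crossing a band edge. However, the reference condition already includes the delayed global loop, which can produce slower activity. More importantly, a peak escaping above 80 Hz would not by itself explain the rise in beta power. The band limits restrict the wording of the conclusion without removing the effect.

Phase locking can also mislead when a band contains almost no signal, and it can rise simply because a stronger rhythm gives a cleaner phase estimate. Here there are no shared electrodes to create false synchrony, and increasing beta power alongside locking fits a growing rhythm shared by a and b. Full spectra and time traces would show whether the change is gradual or a switch between oscillatory modes.

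Delays certainly help set the frequencies, and other values might give different results. Yet 21 ms and 6 ms are part of this circuit's definition and remain fixed throughout the sweep, so they cannot confound the effect of local strength. A delay sweep would be needed only for a broader claim. Repeated initial conditions and discarded transients also make a start-up artefact unlikely.

The supported conclusion is that, in this circuit and over the tested range, stronger local positive feedback shifts the balance of activity from 31–80 Hz gamma towards beta and increases beta synchrony between a and b. This is a causal result within the model, at these delays and with the global loop present.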